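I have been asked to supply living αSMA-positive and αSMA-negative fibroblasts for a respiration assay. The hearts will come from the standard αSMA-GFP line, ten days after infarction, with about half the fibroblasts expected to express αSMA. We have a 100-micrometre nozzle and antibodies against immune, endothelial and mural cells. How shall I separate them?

GFP would be easiest, though I would be treating no signal as no marker. That goes wrong when a label reaches only part of its population and the rest dilute the control group. On day 4 it would go wrong here, with some four-fifths of αSMA-positive cells still dark, probably from reporter lag.

But my harvest is on day 10, when this line in infarcted heart detects well over 90% of them and virtually every green cell is genuine. With half the fibroblasts positive, only about 6% of my dark fraction should be myofibroblasts, which is tolerable. I will exclude dead, immune, endothelial and mural cells, then sort the fibroblasts live into GFP-positive and GFP-negative tubes.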